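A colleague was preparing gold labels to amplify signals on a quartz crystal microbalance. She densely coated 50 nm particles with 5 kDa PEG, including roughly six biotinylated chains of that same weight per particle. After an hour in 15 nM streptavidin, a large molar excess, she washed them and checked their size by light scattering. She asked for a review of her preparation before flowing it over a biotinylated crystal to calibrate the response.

The coating needs changing before she calibrates. A few biotins in a dense brush of matching length are likely to be buried, and association can drop from about 10⁷ M⁻¹s⁻¹ in solution to 10²–10³ M⁻¹s⁻¹. Occupancy follows f = 1 − exp(−kCt), with association constant k, protein concentration C and time t. Her incubation would fill about 5% of sites at best, leaving most labels empty. Light scattering would not reveal this.

The review recommends these steps.

1. Keep the biotin on 5 kDa PEG and shorten the other chains to 3 kDa so that it protrudes. This matters most. If the coat cannot change, begin with micromolar streptavidin.
2. Set up one-hour incubations at 15, 150 and 1,500 nM. Drip the particles into stirred protein to limit bridging.
3. Use the protruding-biotin batch at the highest concentration as the reference, provided that its activity has levelled off. Otherwise, go higher.
4. Wash away free protein, equalise particle concentrations and record the initial frequency slope for each batch, including the original. Subtract the slope on a blocked crystal.
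5. Confirm that capture is well below the transport limit. A slope that changes with flow rate warns that delivery is concealing differences in loading.
6. Calculate mean loading as m = N × (slope/reference slope), where the saturated loading N is at most six. The empty fraction is exp(−m). If a slope were a tenth of the reference, over half of those labels would be empty.
7. Extend the incubation of any weak batch. Rising activity points to slow binding, while no change suggests permanently inaccessible sites.

The rate constants are inferred from narrow evidence, and the loading estimate assumes that capture is proportional to protein count. Her own concentration series should therefore settle the final recipe.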